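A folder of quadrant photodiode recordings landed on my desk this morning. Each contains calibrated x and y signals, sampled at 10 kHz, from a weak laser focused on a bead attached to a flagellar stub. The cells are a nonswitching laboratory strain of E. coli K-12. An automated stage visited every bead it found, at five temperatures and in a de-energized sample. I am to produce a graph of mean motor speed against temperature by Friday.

A quick graph built from the best-looking orbits could put the mean speeds too low. Motors carrying beads close to the axis produce smudges, and the clear rings may be a slow minority. Extra drag on wide orbits is a plausible reason, though unproven. Accumulating angle from the smudges would also read low, as noise fakes passages through the center. A photodiode changes neither problem, so both membership and speed must come from directional spectra.

My order of work will be as follows.

1. I load all recordings, dropping only double beads, flagged by signal strength or orbit radius, and records that jump to a neighbor.

2. I take the two-sided power spectrum of x + iy, calling the motor's side F and the other R. Undirected noise contributes equally on average.

3. I evaluate sum(F − R)/sum(F + R) up to 5 kHz, beginning at 5% of the typical rate or 10 Hz, whichever is smaller.

4. If a motor stalls, I fit a robust piecewise trend to its angle and use the longest run exceeding one-third of its peak speed.

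5. I get revolutions per second from the center of a Gaussian fitted to that run's F − R, confirming that rotation is sustained and far below 5 kHz.

6. I provisionally keep anything scoring at least 0.15 overall and 0.2 while running, whose Gaussian contains at least 80% of the difference area, whatever its shape in x-y.

7. I plot score against apparent angular speed. De-energized cells should balance around zero, and energized cells should add one tail. I tighten until almost no de-energized cells survive and count reverse-direction passes to estimate false positives.

8. I average the retained speeds at each temperature.

Before sending the graph, I will test angle against spectral speeds on clean records, with at most 2% of samples inside one-third of the fitted radius. Comparing their spectral speeds with the other rotors' will then show whether ring picking matters on this instrument.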